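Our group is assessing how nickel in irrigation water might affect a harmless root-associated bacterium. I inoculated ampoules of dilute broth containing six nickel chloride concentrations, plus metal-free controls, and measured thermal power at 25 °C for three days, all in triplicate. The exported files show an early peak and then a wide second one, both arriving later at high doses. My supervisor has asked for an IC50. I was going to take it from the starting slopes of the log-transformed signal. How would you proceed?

Give each peak its own assessment. Starting slopes say nothing about the second metabolic phase, which may be the more sensitive one. They also merge maximal growth rate with nutrient saturation, so nickel could change both while hardly moving your numbers.

1. Integrate baseline-corrected power P over time to get heat H, and draw P versus H. This removes delays and turns exponential growth into a straight line.

2. Mark consecutive phases from the peaks and shoulders. Do not sum them or restart H. Drop transitions and late stress-related tails.

3. Model each phase as P = r0·H·(H0 − H)/(H0 − H + Hf). The parameters are the nutrient-saturated rate r0, the extrapolated heat at exhaustion H0, and the half-saturation constant Hf, in joules. If your inoculum was substantial, add its heat equivalent to the leading H.

4. Read the phase's peak, (Hm, Pm). Step s between 0.5 and 1, calculating H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Keep the set with the smallest residuals, then try neighboring peak coordinates.

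5. Look for a residual standard deviation under about 1.5% of peak power, and a first-phase initial slope matching r0·H0/(H0 + Hf). Test stability by altering the range and peak height. Distrust separate r0 and Hf values when s approaches 0.5, and leave unfitted any phase peaking before half of H0.

6. For each phase, plot y = x·r0,nickel/r0,control against x = Hf,control/(Hf,control + Hf,nickel), connecting the doses in order. Controls sit at (0.5, 0.5). A path heading straight down shows reduced maximal rate, one heading for the origin shows reduced apparent affinity, and a level path shows compensation. Any y above 0.5 indicates stimulation.

Give your supervisor both coordinates for both phases, and label each IC50, for example as the dose bringing second-phase y to 0.25. Apparent affinity does not identify a mechanism. This approach has had little testing for toxicity, and none between laboratories, so repeat the series with a fresh culture.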